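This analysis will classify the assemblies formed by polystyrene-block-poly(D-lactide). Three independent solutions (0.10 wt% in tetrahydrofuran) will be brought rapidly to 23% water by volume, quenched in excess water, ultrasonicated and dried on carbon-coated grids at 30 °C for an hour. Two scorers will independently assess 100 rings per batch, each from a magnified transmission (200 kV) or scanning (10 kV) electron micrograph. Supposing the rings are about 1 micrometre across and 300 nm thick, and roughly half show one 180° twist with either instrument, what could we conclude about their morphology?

Transmission microscopy projects the whole thickness of a ring onto a plane, whereas scanning microscopy shows surface relief, including which edge passes over which. Rings 1 micrometre across and 300 nm thick are far larger than the resolution limit of either instrument, so their edges can be followed around the loop.

Viewing angle or overlap could mimic a twist in an individual projection. To account for half the rings, however, the illusion would have to be equally convincing in surface images, where stacked objects show a step and a twisted band turns over continuously. Dried rings also tend to lie flat, and a tilted, untwisted band generally appears narrowed at two opposite points. Neither effect would readily give a single twist at the same frequency with both instruments.

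We will therefore conclude that roughly half of the prepared rings are bands with one half-turn, the shape of a Möbius strip. We will report the fraction by batch and instrument, with scorer agreement. For 300 rings, the 95% counting uncertainty is roughly six percentage points either way.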